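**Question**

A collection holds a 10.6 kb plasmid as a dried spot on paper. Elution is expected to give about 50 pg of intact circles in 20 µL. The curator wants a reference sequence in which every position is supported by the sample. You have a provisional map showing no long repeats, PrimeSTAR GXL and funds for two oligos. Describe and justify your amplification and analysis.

**Model answer**

The small yield is no obstacle, since each microlitre will hold about 2.5 pg and less than a picogram can be enough.

The difficulty is that the oligos are designed from the very document being checked. Primer sequence is built into a PCR product, so agreement at its ends is guaranteed and proves nothing. Two outward-facing primers placed back to back would enter about 50 provisional bases into the reference as though they had been observed.

Each site must therefore also occur inside the product. A strand that starts at a forward primer, crosses a nearby reverse site, circles the plasmid and finishes at that reverse site achieves this. Competition from the short amplicon would seem to rule it out. In practice, GXL makes both products from 8-11 kb circles, and the long one is only a little less efficiently amplified than with outward primers. This is an empirical finding without an established explanation.

Choose facing primers with non-overlapping sites and 5′ ends about 130 bp apart. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Purify the band near 10.7 kb from 0.7% agarose and sequence it. Assemble de novo, trim the terminal primers and merge the repeated ends. Call each binding site from reads extending beyond its primer's 5′ end.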